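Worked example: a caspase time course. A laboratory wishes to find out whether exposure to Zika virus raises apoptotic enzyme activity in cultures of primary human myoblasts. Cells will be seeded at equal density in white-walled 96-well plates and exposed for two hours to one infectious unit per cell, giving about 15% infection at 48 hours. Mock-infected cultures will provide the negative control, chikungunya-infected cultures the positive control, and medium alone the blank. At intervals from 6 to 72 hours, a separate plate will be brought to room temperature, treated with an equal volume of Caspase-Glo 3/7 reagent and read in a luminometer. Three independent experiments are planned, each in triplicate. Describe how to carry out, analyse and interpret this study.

The reagent lyses the whole well, so the infected 15% are read together with the uninfected majority. Could that hide a response? Healthy cells contribute little activity, while apoptotic cells contribute many times more. As a rough illustration, a tenfold rise in the infected cells would give 0.85 + 1.5, or about 2.4 times mock, which is easily measured. Only a weak response would be lost, and the question concerns the culture as a whole anyway.

Include all controls on every plate. At each time, equilibrate the plate, add reagent, shake briefly and read after a fixed incubation of about an hour. Subtract the blank, average the triplicates and divide by the time-matched mock. Plot the three experiments with their mean, and analyse log-transformed signals by treatment and time, with experiment as a block (n = 3).

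A reproducible rise above mock means that Zika exposure increases caspase-3/7 activity. A flat curve alongside a clear chikungunya response means that it causes no detectable increase at this dose within 72 hours.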